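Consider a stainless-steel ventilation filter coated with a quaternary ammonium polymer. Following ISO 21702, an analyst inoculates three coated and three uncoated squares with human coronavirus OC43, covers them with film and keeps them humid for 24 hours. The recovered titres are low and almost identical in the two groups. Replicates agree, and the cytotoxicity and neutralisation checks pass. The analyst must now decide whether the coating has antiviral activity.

Repeat the test with at least three empty sterile plastic dishes, matching the inoculum, film, incubation and recovery. Bare steel filter can itself lower recoverable OC43 by four to five log during a day of wet contact, so an active coating may merely tie with it.

Also recover uncoated squares immediately. Express this baseline (U₀) and the incubated plastic (P), uncoated (U) and coated (C) titres as mean log₁₀ per cm². Report background decay (U₀ − P), substrate activity (P − U), the standard reduction (U − C) and the coated article's activity (P − C). The last departs from the standard and may include the effect of exposed metal.

If U lies far below P, place 75 µL of virus on 2.5 cm squares and on plastic. Leave them uncovered in a safety cabinet until dry, about three hours, then recover and titrate. Steel can be inactive under these conditions, but confirm that U stays near P before crediting U − C to the coating. The evidence for this behaviour is narrow, so check each virus, substrate and exposure.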